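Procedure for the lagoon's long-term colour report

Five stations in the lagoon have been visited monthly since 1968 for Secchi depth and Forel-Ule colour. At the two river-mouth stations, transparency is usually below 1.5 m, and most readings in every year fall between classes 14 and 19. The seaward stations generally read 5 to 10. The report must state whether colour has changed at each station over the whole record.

1. Look at the turbid stations' classes year by year. False browning can arise when early crews carried only the Forel tubes (1-11) and later ones added the Ule tubes (12-21). Here the river mouths read 14 to 19 throughout, so the upper set was always in use. Keep every year.
2. Set entries outside 1-21 to missing, and check unusual values against the field sheets. Ordinary copying mistakes still need attention.
3. Plot each station's readings by date and month. This reveals gaps and the seasonal cycle before they are hidden in a summary statistic.
4. Run a seasonal Kendall test for each station from 1968 onwards. Colour classes are ordered categories, which suit a rank test, and comparing like months keeps seasonality out of the trend. Allow for serial correlation if present, because it can exaggerate significance.
5. Report the direction and strength of each trend alongside the Secchi record. Readers can then see whether colour and transparency changed together, and a rise in class can be read in the usual way.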